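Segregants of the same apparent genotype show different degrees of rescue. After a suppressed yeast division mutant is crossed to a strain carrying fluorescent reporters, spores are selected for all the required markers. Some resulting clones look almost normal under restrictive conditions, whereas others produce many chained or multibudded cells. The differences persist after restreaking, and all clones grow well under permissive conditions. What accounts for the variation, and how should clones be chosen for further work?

The likeliest cause is an unmarked modifier segregating in the cross. Selection fixes only the marked loci, and stable differences that appear only under restrictive conditions suggest another locus affecting rescue. In order, I would consider:

1. The parents differ in background. W303 and S288C, for example, differ at BUD4, which affects septin ring stability, and SSD1, which modifies many division mutants. Even two W303 parents can differ, because the native bud4 truncation is often repaired for septin imaging, and full-length Bud4 can weaken some rescues of mitotic exit signaling defects. Genotype both parents, then check whether any difference tracks with rescue.
2. The markers do not guarantee the genotype. The suppressor may have recombined away from a linked marker, or the original rescue may have required a second mutation. Confirm the alleles by PCR or sequencing.
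3. A reporter interferes with division. Tagged septins and ring proteins can be partly defective, which matters here if clones differ in copy number or retain an untagged copy. Compare brightness and check the loci.
4. Some clones are aneuploid or have diploidized. Flow cytometry reveals ploidy changes, while sequencing coverage detects extra chromosomes. Rederive affected strains.

To distinguish these, cross a well rescued clone to a poor one, so that every spore inherits the mutation, suppressor and reporters, and dissect 10 to 20 tetrads. Consistent 2:2 segregation suggests one modifier, a continuous range suggests several, and poor viability with irregular segregation points to chromosome imbalance. If no candidate tracks with rescue, sequence pools of good and poor segregants. Score about 200 lightly sonicated cells per clone, and use brief Zymolyase digestion after fixation to distinguish failed separation, where chains fall apart, from failed cytokinesis.

Choose clones by verified genotype and ploidy, since picking the healthiest would exaggerate suppression. Freeze at least three independent segregants per genotype, compare them with unsuppressed siblings carrying the same reporters and modifier allele, and report both rescue classes. If the variation remains unexplained, introduce the reporters directly into the original suppressed strain and its parent by transformation.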